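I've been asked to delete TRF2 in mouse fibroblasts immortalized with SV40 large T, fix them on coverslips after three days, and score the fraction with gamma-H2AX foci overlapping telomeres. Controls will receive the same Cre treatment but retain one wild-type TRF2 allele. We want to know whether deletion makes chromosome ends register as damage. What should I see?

Most people would worry that Cre itself damages DNA, but the controls get Cre too.

What catches my eye is an inhibited protein facing a strong stimulus. Inhibition can leave enough activity for a substantial response, and large T fibroblasts do induce p53 targets after sustained uncapping, probably for that reason. To mislead me, though, that activity would have to decide my readout. ATM phosphorylates H2AX at uncapped ends upstream of p53, so the foci form whether p53 responds or not.

I wouldn't call these cells p53-null, but this answer doesn't depend on it. I expect many more cells with telomeric foci after deletion. I'll do the usual immunostaining with telomere FISH, score both groups blind, and add no p53 controls.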